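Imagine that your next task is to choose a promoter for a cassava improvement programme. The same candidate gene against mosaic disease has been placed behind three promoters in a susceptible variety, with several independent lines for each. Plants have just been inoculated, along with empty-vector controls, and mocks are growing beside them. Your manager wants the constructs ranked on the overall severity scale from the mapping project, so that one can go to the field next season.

Your ranking can only be as good as your measure of protection. A single gene may cut viral DNA tenfold or more and relieve chlorosis while leaf distortion carries on. If distortion fixes the overall grade, effective and useless constructs can tie, and you end up choosing a promoter by chance.

So before ranking anything, give chlorosis, distortion and any other prominent symptom a score apiece. One means absent, two faint, three clear on at least two leaves, four widespread and five severe throughout. Hide the labels and refer to each line's mocks. Take neither a total nor a maximum.

Set a realistic target from the mapping data. Resistant homozygotes that were sicker than the donor warn you to expect incomplete protection. Intermediate heterozygotes hint that dosage matters, which bears directly on promoter choice.

Follow about ten plants per line over several dates, timed by disease in the controls, because a plant that is green early may yellow later. For every symptom, compare each line with the empty-vector plants using a Mann–Whitney test, and adjust for multiple comparisons. Quantify viral DNA in young leaves by qPCR, divide the control load by the line load, and see which symptoms track that reduction.

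Now you can rank. A construct qualifies if its independent lines reproducibly lower both the virus and at least one symptom. Among those, favour the largest and most lasting reductions, and list the symptoms that persist. Relief without lower load suggests tolerance.

Before rejecting a construct, check its splice isoform and protein, as abundant transcript guarantees neither. Before promoting one tested through Agrobacterium inoculation, confirm it by a bacteria-free route, in case it merely obstructed delivery.

Do not assume chlorosis will be the responsive symptom, since that pattern rests on a single system. Find out in cassava, then specify your symptom ahead of the confirming run.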